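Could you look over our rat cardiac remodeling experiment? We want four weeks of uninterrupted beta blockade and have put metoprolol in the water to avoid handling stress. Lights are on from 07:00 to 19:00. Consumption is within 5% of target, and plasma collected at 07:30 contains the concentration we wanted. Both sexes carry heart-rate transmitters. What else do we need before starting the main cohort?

You most need a plasma sample just before 19:00. Rats do most of their drinking overnight, so your morning sample probably sits near the daily high, and consumption confirms only the total dose.

First, find metoprolol's half-life for your rats and calculate the fraction left without drinking as 0.5^(hours ÷ half-life). It is cleared quickly. Even a two-hour half-life would leave only about 6% after eight hours.

Next, sample both sexes at the end of each lighting phase, in the first and last weeks of a pilot. Effects can outlast plasma levels, so also compare hourly heart rates with those of untreated rats before concluding that blockade lapses.

If coverage fails, arrange an osmotic pump or a longer-acting blocker with your veterinarian. Starting the bottles earlier will not build a reserve, and stronger solution raises nighttime exposure, when excessive slowing of the heart becomes a concern.

Finally, follow weight, activity and condition in treated rats without heart disease, so that you can distinguish drug effects from cardiac decline.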